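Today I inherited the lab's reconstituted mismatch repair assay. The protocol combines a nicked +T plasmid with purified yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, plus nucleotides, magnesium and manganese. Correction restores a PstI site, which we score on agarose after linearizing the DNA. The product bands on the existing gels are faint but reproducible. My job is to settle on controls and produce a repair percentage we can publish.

The natural move is to drop Msh2-Msh6 and call whatever remains background. That would go wrong twice. Polymerase δ can displace strands more freely without the complex, inflating the number I subtract. I would also lose Mlh1-Pms1 recruitment, and its nicks are something I need to account for.

PstI can cut the insertion-free strand of an uncorrected site. If Mlh1-Pms1 has already cut the other strand within roughly five nucleotides, I get product-sized pieces with no synthesis at all. With bands this faint, they could be much of my signal. Dropping Mlh1-Pms1 would just give me a misleadingly clean lane.

My background tube will therefore lack polymerase and nothing else. I'll score each lane as 100 × fragments / (fragments + full-length linear DNA), subtract that background, and publish both raw values beside the estimate.

I'll also check once that PstI alone relaxes supercoiled substrate, and that the background disappears with endonuclease-dead Mlh1-Pms1. For mispair dependence, I need Msh2-Msh6(F337A), which keeps displacement down despite its binding defect. Repair that relies on recognition should vanish with it.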